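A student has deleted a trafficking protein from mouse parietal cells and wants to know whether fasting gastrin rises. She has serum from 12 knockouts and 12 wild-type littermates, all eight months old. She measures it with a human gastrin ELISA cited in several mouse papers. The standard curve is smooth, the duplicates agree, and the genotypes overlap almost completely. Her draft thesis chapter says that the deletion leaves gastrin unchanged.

**1. What would a quick verdict of "unchanged" get wrong?**

It would assume that the kit can see raised mouse gastrin. A human ELISA, even one published for mice, can miss established hypergastrinaemia. Poor recognition, low sensitivity or serum background could be responsible. Human standards and spikes do not test recognition of the mouse hormone, and a cross-reacting substance can dilute linearly. Until she has run mice known to have high gastrin, even a narrow confidence interval excludes nothing. The evidence is thin and concerns one kit, so she should test hers directly.

**2. How should she set up that test?**

She needs serum from about four mice with established hypergastrinaemia, such as mutants unable to secrete acid, and four matched normal mice. Sustained, strong proton pump inhibition can substitute if she verifies acid suppression. Animals should be age-matched and equally fasted. Blood goes straight onto ice and is separated cold, and serum is frozen at −80 °C with spare aliquots left unthawed.

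One workable plate has 48 wells for study duplicates, 16 for standards and blanks, 16 for control mice, and 16 for spikes and serial dilutions. She should dilute high-gastrin serum into the normal range, because detecting a huge rise does not prove that a doubling is detectable.

**3. How should she interpret the plate?**

She judges the controls first, calculating fold change = exp(mean ln positive − mean ln normal), with a Welch interval on the log scale. If separation is absent or far smaller than expected, the run is uninformative however good the technical checks look, and the spare aliquots should go to a mouse-validated radioimmunoassay. If separation is clear and roughly the expected size, she compares the genotypes the same way.

Finally, she counts parietal cells per gland at matched sites or measures maximally stimulated acid secretion, which luminal pH reflects poorly. Normal-looking gastrin despite reduced secretory capacity warrants a second assay.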